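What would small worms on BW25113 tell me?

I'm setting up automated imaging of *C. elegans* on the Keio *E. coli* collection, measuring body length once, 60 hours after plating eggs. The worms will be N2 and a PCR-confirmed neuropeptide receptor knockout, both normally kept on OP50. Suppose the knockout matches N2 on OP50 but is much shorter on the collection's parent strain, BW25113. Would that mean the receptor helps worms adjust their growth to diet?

Length at a fixed hour depends on how far a worm has developed, and any mutation in the stock can affect that on one food while hardly showing on another. Your result would show that the stock is sensitive to diet, but PCR cannot tie that to the receptor.

The stock RB2355 illustrates the problem. Listed as a *lev-1* deletion, it is severely delayed on HT115 but not OP50, without RNAi, because it also has a mutation in the copper importer *chca-1*. The *chca-1* delay appears on BW25113 too, which is a K-12 strain like HT115. Your knockout need not carry anything comparable, and you can find out this way:

1. Time the knockout and N2 from egg to mid-L4, in parallel on OP50 and on the BW25113 plates you will image. This tells you whether the short animals are developmentally behind.
2. Use bleached eggs and pure lawns. On HT115, a mere 1% of OP50 weakens the *chca-1* delay, so carryover could mislead you.
3. If there is extra delay on BW25113, time and image an independent receptor null on it. This is the most informative control. If it grows normally and both alleles are nulls, suspect your stock's background.
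4. Outcross, genotype, and test lines with and without the knockout on BW25113. Slow growth without the knockout points to a second mutation.
5. To probe for copper shortage, try adding 10 µM CuCl2, which fully rescues *chca-1* worms on HT115. Improvement would suggest a copper problem but would not identify the gene.

Credit the receptor if independent alleles share the phenotype and a wild-type copy rescues it. If the independent null grows normally, screen with that null, or with an outcrossed knockout line that grows normally on pure BW25113.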